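A clear halo on milk agar shows that a Pseudomonas colony secretes a protein-cutting enzyme. Living on milk protein takes a second enzyme too, and some mutants with perfect halos rely on neighbours for it. Counting halos therefore overcounts cooperators.

In ageing fruit fly mutants that fly poorly, a membrane stain often shows nerve branches as long as ever, although their synapses are deteriorating. Judging by length passes these nerves as healthy. Both tests check an easy requirement and miss a harder one.

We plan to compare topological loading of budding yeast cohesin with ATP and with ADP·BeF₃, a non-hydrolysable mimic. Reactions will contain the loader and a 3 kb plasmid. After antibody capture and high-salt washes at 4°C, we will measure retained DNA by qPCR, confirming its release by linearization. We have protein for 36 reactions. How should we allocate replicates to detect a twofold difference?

Replication helps only if the signal requires the whole process. When unfinished cases also pass, more repeats just sharpen an overestimate.

| Case | Sign | Further requirement |
|---|---|---|
| Bacteria | Halo | Second enzyme |
| Flies | Long branches | Intact synapses |
| Cohesin | Plasmid retained in the cold | Entry into the main ring |

Without hydrolysis, fission yeast cohesin already encircles DNA in a channel between the loader and Smc3. This intermediate keeps circles through cold salt washes and releases linearized DNA, just as loaded cohesin does. Suspect the same in budding yeast, where it could conceal your twofold difference.

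Spend the first reactions on calibration. After cold washing, split the beads between ice and 32°C in 500–750 mM NaCl without nucleotide. Sixty warm minutes removes the fission yeast intermediate while sparing ATP-loaded cohesin, so sample on both sides of that time. Look for a duration at which the analog signal levels off and the ATP signal remains. Then use the variability of the warm-resistant signal to allocate the remaining reactions among ATP, analog and no-nucleotide conditions.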